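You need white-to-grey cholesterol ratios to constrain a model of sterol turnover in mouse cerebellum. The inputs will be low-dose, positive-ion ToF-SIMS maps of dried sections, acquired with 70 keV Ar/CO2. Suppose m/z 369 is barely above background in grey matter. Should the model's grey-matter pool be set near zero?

No. This beam nearly loses cholesterol that is present in cerebellar grey matter, which inflates your ratio. Although gentle, it yields less m/z 369 than 40 keV C60, and C60 itself misses grey matter in some laboratories. Reacquire with water clusters, which track the white-to-grey concentration ratio more closely. Confirm on spare cortex by imaging adjacent fresh areas with water and Ar/CO2 at equal dose in positive mode. A gain with water well beyond the scatter between areas shows under-detection. Fit the model to the water-cluster ratios.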